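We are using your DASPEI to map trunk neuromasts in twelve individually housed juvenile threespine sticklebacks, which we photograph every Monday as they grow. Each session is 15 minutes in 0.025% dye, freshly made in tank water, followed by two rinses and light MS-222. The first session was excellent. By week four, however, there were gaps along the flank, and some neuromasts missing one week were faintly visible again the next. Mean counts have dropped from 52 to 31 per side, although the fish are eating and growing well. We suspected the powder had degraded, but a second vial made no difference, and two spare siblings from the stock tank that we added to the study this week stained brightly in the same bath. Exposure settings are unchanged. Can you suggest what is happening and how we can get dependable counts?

The likeliest cause is repeated DASPEI staining, which can make labelling unreliable in sticklebacks, so neuromasts may be present but missed. The bright newcomers clear the dye and optics.

For dependable counts, stain separate siblings once at each age, and treat your counts after week one as underestimates. The effect varies between labs and its cause is unclear, so check it by giving siblings weekly stained or dye-free sessions, then staining both groups together.

The procedure could also be damaging hair cells:

1. Excitation light can harm dye-loaded cells, so minimise illumination. Losses mainly on the photographed side implicate light.
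2. Nets and contact with the dish can scrape flank neuromasts, especially on the underside. Transfer by cup and image submerged.
3. Less likely, check that the MS-222 is buffered and the individual tanks are free of copper and ammonia.

If you need individual histories, try resting the twelve for two to three weeks, then imaging monthly or using 0.005 to 0.01% dye. Trust those counts only if they keep matching stage-matched siblings stained for the first time.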